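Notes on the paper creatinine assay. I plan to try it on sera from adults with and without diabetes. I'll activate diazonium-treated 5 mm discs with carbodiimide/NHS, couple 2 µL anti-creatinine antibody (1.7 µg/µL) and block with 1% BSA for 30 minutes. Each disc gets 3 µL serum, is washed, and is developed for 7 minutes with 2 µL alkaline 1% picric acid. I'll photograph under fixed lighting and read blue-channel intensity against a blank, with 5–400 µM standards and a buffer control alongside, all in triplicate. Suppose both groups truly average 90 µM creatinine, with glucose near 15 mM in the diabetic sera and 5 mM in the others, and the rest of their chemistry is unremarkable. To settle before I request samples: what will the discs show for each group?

The disc separates first and develops colour afterwards. Covalently attached antibody holds creatinine, BSA limits nonspecific sticking, and the wash removes unbound serum. Alkaline picrate then forms the orange Jaffe product with retained creatinine. This absorbs blue light, so more creatinine gives a lower blue-channel intensity.

Glucose deserves a thought, because it can reduce alkaline picrate and inflate ordinary Jaffe readings. To separate my groups, though, it would have to remain on the disc during development or obstruct capture. It is small, very soluble and has no particular affinity for this antibody or the blocked paper. Even if roughly 1% survived washing, the 10 mM difference between groups would shrink to the equivalent of 0.1 mM. Glucose reacts far more weakly and slowly than creatinine, so that residue would contribute negligible colour in seven minutes. Nor does it resemble creatinine enough to compete for binding. Uric acid, vitamin C and most albumin also leave in the wash, and their levels should be similar in both groups.

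I therefore expect the two sets of discs to show the same average colour and blue-channel intensity, within replicate scatter. Both should match a 90 µM standard processed the same way, while the buffer control stays picrate yellow. How precisely that colour converts to a concentration depends on the slope of my standard curve there, since antibody capacity is finite, but this applies equally to both groups.

The higher glucose should not make the diabetic sera read higher, and I can request the samples with the protocol as planned.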